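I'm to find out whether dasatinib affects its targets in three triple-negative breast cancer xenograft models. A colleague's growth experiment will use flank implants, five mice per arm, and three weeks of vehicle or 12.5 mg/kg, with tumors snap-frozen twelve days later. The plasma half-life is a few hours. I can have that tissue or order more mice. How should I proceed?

My choice rests on using a clearance figure to judge tissue treated for weeks. Such a figure describes the blood, and repeatedly exposed tissue may recover on a different schedule. If I let dasatinib's half-life persuade me that day twelve is too late, I could pass over informative tumors and spend animals needlessly.

After a course like this, Src family kinases and their substrates can stay underphosphorylated for one to three weeks. The evidence is limited and the cause unknown, but clearance doesn't imply recovery, so I'll start with my colleague's tissue.

RNA sequencing can miss this footprint. I'll label peptides with isobaric tags, enrich with phosphotyrosine antibodies and then metal affinity, and correct loading from the immunoprecipitation supernatant. Then I'll compare each model with its own vehicle mean, looking for Src kinases, their substrates, DDR1 and ephrin receptors to fall together.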